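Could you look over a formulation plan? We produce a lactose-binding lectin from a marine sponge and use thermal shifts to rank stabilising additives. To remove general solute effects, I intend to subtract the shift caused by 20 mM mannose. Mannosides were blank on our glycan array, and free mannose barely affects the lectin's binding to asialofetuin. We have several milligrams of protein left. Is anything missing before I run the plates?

First measure whether free mannose binds. A separate pocket that buries the anomeric hydroxyl would reject your tethered mannosides and leave asialofetuin binding untouched. Mannose could therefore bind as tightly as lactose, and subtracting it would probably understate specific stabilisation. Nobody knows how common such pockets are.

1. Run isothermal titration calorimetry on mannose, lactose and two alternative controls. Start with 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar in matched buffer, adjusting to finish severalfold above the dissociation constant, Kd.
2. Subtract sugar-into-buffer heats. For weak binding, fix several plausible stoichiometries and check that Kd holds steady.
3. If mannose binds, repeat with saturating lactose in both cell and syringe. Independent binding should persist.
4. Pick a control with minimal occupancy, [sugar]/(Kd + [sugar]). At your 20 mM, even a Kd of 20 mM fills half the sites. Confirm flat titrations at a second temperature.

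If you have no calorimeter, compare thermal shift concentration series of several dissimilar sugars against buffer alone before subtracting anything.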